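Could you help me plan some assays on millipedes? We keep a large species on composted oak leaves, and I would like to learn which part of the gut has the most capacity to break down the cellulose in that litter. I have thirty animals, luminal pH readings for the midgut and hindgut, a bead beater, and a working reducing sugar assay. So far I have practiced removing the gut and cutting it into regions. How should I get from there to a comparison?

The step that matters most comes before the bead beater: empty each region, and keep its contents and wall in different tubes. Millipede midguts enclose food in a peritrophic membrane, so tissue enzymes probably cannot reach the leaf pieces. Beating whole segments would count them anyway and could exaggerate the midgut.

Weigh each animal. Open each segment, membrane included, in cold buffer matched to your pH readings, and flush out all the litter without scraping. Disrupt the fractions and centrifuge at 20,000 × g for 10 minutes at 4°C. Keep the supernatants. Recover bound enzyme by washing the pellets with protease inhibitors, extracting in mild detergent for 10 minutes on ice, and clarifying.

Test both extracts on microcrystalline cellulose, with blanks. Scale each rate to the full extract volume, divide by body mass, and add the pair. Compare the regions' contents within each animal.

I am extrapolating from sparse insect evidence, so work out what fraction of each region's activity is luminal. If the fractions match, whole segments will serve for later rankings.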